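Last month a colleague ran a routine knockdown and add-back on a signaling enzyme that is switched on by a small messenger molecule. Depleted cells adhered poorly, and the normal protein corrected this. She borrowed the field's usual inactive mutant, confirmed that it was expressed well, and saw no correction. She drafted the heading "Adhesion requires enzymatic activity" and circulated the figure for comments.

Comparing wild type with one dead mutant is customary, but it favors this heading, because any unintended damage to conformation or partner binding gets counted as a need for catalysis. Good expression does not remove that bias. She should also prevent activation from a separate domain, starting with one messenger-contacting residue, and test activity and adhesion at equal protein levels. Should that variant prove inactive yet restore adhesion, her heading is probably backwards. Should it fail too, the heading becomes more credible, though unproven. Meanwhile, she can report only that her mutant did not rescue.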